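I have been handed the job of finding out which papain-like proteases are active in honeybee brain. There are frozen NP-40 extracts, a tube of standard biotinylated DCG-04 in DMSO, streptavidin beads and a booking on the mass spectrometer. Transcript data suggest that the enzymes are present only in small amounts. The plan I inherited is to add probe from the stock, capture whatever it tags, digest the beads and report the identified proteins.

What will end up on those beads? Standard DCG-04 carries an ethyl ester next to its epoxide, and that form can tag many unrelated proteins. With so little protease, they could dominate my list. Harsher washing won't remove covalently tagged proteins, and a competitor would only tell me which ones they are.

The ester helps the probe enter cells, which I don't need, and my extract may not cleave it efficiently. So I will make the free acid myself. Immediately before labelling, I will combine 1 µl of 1 mM probe, 8 µl water and 1 µl of 100 mM NaOH and leave it for one hour. Any longer risks the epoxide.

That gives 100 µM, which I will dilute a hundredfold into extract at pH 5.5 with 2 mM DTT for an hour. A matched sample gets 10 µM E-64 for 30 minutes first, and I will report only proteins it competes.

Support for this is thin, so I will check both forms on a streptavidin blot before committing the samples.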